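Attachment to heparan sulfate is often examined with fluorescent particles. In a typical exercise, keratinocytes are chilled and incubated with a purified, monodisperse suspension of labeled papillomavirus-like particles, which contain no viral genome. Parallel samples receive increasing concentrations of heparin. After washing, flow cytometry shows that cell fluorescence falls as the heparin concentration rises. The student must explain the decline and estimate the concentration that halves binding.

Interpretation depends on how the particles reach the cell. When virus is held in an intact surface matrix, as HTLV-1 is on infected T cells, heparin may fail to compete and may instead encourage adhesion. Here the particles are purified and individually suspended. Their binding sites are exposed, so the decline can be read as ordinary competition.

Subtract the fluorescence of cells without particles from every reading. Divide each corrected value by the corrected value without heparin, and multiply by 100 to obtain percent binding. Plot this against log heparin concentration, fit a sigmoidal curve, and read off the concentration at which binding is 50 percent of the control. Keep particle input, cell number and washing constant, verify viability, and repeat on separate days to estimate uncertainty.

The result shows that heparin inhibits attachment, as expected if it occupies the sites that normally engage cellular heparan sulfate. Reduced binding after heparinase treatment of the cells would confirm that role independently. Report the assay conditions alongside the estimate, since its value depends on them.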